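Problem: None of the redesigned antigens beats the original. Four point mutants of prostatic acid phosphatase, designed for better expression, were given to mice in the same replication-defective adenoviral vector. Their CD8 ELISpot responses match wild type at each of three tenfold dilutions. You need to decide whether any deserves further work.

Reporting "no improvement" could discard a better antigen. A potent adenoviral vector can hide an advantage throughout a titration, possibly because dilution transduces fewer cells while each still makes ample antigen. Evidence is limited to one antigen, so check yours. Compare the mutants with wild type as lipid nanoparticle mRNA, starting at 1.5 µg for intramuscular prime and boost. Adjust until wild type responds above background but clearly below its adenoviral level. Add human dendritic cells if the mutations should act there. Drop a mutant only when these comparisons also exclude a worthwhile gain.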